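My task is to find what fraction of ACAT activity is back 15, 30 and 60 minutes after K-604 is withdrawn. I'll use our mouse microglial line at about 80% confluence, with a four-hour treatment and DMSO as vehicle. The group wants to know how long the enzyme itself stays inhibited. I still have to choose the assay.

My instinct is to pulse the cells with labeled oleate. But then I'd be inferring the enzyme's state from a conversion that also depends on the rest of a drugged cell. If the drug makes that conversion easier, the number rises for the wrong reason. Anti-androgens can do this to the viability dye resazurin: each prostate cancer cell appears to process more, suggesting growth where there is none.

What could make esterification easier? Unused cholesterol could, and it does accumulate near inhibited ACAT. Washout releases a burst above vehicle, so I'd report full recovery while some enzyme was still blocked. Whole-cell cholesterol can stay flat throughout, so it offers no correction.

I need to set the cholesterol myself. I'll lyse each well in 75 µL of buffer with 2.5% CHAPS and 1 M KCl, then transfer 10 µL into 100 µL of mixed micelles with 1.8 mM cholesterol. After ten minutes with labeled oleoyl-CoA at 37°C, I'll isolate and count the ester. K-604's effect carries through the detergent and dilution, which unwashed wells should confirm. Each result will be activity per milligram as a percentage of time-matched vehicle.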